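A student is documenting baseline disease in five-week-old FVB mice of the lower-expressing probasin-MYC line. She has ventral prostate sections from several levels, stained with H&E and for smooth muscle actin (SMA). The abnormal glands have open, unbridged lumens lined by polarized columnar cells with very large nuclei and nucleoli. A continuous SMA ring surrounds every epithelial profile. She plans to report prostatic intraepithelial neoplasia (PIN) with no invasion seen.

Every gland here has an unbroken muscle ring, and no epithelium lies outside one.

**Question 1. When does SMA mislead in this model, and does that apply here?**

It misleads when a missing sheath is taken as proof of cancer. Pre-invasive cribriform lesions, whose cells pile up and bridge the lumen, often lose almost all their muscle yet retain basal cells. That is why an unequivocal carcinoma call needs both infiltration and complete absence of keratin 5 or p63. This student has no unsheathed glands to interpret and is calling nothing invasive. The source of overcounting is absent, so her existing stains answer the question.

**Question 2. Should the striking nucleoli make her suspect something worse?**

They should not, because very large nuclei and nucleoli are typical of PIN in these mice. Microinvasion develops later, out of cribriform lesions, and its nuclei are actually less atypical. Her glands keep their polarity and open lumens. The timing also fits, since this line shows PIN by four weeks, occasional cribriform lesions from eight weeks, and microinvasion at around a year.

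**Question 3. How should she finish the assessment?**

She should proceed with the ordinary reading. First, she matches each abnormal gland on H&E to its SMA profile. Second, she records its polarity, open lumen, and intact sheath. Third, she notes that the surrounding stroma and fat are free of buds or nests at each level, including any with bland nuclei. Fourth, she scores the atypical glands as PIN and tallies them for each mouse under one counting rule. Finally, she reports the age, lobe, stains, and number of levels, with the conclusion "PIN, with no invasion identified in the sections examined." She does not need to order basal stains to support that statement.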